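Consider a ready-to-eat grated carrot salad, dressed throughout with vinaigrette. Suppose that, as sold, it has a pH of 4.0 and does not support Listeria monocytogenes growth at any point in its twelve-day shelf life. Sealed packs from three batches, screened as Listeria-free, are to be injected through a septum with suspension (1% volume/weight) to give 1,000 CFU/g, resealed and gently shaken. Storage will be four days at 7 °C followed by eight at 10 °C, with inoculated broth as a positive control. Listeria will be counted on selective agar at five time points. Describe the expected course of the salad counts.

A Listeria cell arrives in a droplet of mild diluent, and the first question is whether that droplet could shelter it. The addition is only 1 mL per 100 g of an already wet food. Shaking merges it with the dressing, and acetic acid diffuses through any remaining thin films within minutes to hours, well within the lag phase at 7 °C. Growth would require the pH to rise to at least about 4.4, and higher with acetate present. A dilution of one or a few percent cannot do that in a buffered salad, and septum injection barely changes water activity, atmosphere or resident flora. The cell therefore meets essentially the product as sold.

At pH 4.0, about 85% of the acetic acid is undissociated. It crosses the membrane and releases protons inside, so the cell spends its energy defending its internal pH instead of dividing. Raw cut carrot can add antilisterial activity of its own. Cold slows the acid damage during the first four days, and the move to 10 °C brings no relief and may hasten death.

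At sampling, an injured cell passes through diluent onto selective agar, where it may fail to form a colony despite being alive. This could exaggerate a decline, but it is very unlikely to conceal a multiplying population.

The counts should start near 3 log CFU/g, or somewhat lower if injury is rapid, and show no rise beyond about 0.5 log of measurement scatter. The likeliest course is a decline, perhaps after a short plateau, of roughly one log or more by day twelve, possibly to below the counting limit. The rate depends on the strain, acetic acid concentration and carrot, and blank plates would need enrichment to check for survivors. The broth control should grow by several logs, while the salad correctly reads as not supporting growth.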